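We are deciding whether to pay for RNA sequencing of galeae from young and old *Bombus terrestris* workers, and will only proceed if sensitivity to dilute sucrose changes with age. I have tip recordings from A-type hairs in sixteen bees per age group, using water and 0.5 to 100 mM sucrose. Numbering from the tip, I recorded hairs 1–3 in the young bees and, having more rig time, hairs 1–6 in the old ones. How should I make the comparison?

Only your old bees contribute hairs 4–6, and that alone could create an apparent age effect. Those hairs fire more to plain water than hairs 1–3, with spikes that sorting cannot separate from the main sugar neuron's.

Raw counts could make old bees look more sensitive. Blank subtraction could make them look less sensitive, because nonstimulating sugars abolish water firing above about 10 mM, and sucrose may do the same. You would be deducting background that had already disappeared. Adding position as a covariate supplies only a fixed offset, so it cannot repair this either.

1. Restrict both ages to hairs 1–3. You lose no bees by doing so.
2. Before examining sucrose responses, plot the old bees' water counts by position, since the pattern has not been widely confirmed. If you have spare workers of both ages, use a lactose series to check how residual background varies with concentration.
3. Verify that each retained hair received demineralized water first and had at least three minutes between contacts.
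4. Score the second beginning 0.1 seconds after the contact artifact.
5. Assign spikes by their intervals, as shape is unreliable. Retain single spikes and bursts spaced at 5–10 ms, but discard the additional spike in any doublet under 2.5 ms.
6. For each age, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` to individual hair counts. Treat concentration as categorical and let residual checks determine the error distribution.
7. State each threshold as the lowest step exceeding water after multiplicity correction, accompanied by the next lower step.
8. Fit both groups together with `age * concentration`, and test whether the rise above water differs at dilute steps. Different thresholds alone can reflect unequal noise.

Base the sequencing decision on that last comparison, remembering that it concerns these hairs and may not predict behavior.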